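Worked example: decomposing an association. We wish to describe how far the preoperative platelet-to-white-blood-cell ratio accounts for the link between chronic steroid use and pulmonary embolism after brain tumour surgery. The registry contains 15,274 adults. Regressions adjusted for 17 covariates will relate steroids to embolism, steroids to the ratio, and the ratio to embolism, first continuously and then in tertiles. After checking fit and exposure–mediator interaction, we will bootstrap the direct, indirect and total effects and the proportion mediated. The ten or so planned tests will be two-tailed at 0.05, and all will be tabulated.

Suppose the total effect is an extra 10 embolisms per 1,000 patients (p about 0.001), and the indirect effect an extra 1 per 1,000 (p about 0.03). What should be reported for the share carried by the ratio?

The arithmetic gives me 1 divided by 10, with both effects on the same risk-difference scale. If that proved wrong despite good fit and interaction checks, where would I look?

I would first wonder whether ten tests had thrown up a chance finding. Ten independent tests of true nulls would give about a 40% chance of at least one false positive, and 0.03 would not survive a Bonferroni correction. But these are overlapping parts of one planned decomposition, with one indirect effect of interest and everything tabulated. I am not picking a winner from ten candidates, and a correction would not move the estimate. The p value simply means the evidence for a nonzero share is modest.

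Could the denominator make the share unstable? That happens when the total effect is near zero, but here it is about 3.3 standard errors away. The proportion is usable, though imprecise.

The checks also cannot see unmeasured confounding, such as tumour severity affecting both counts and clotting. That could matter for so small an effect, but it limits a causal claim, and the stated aim is to describe an adjusted association.

I would report that the ratio accounts for about 10% of the association, or 1 of the 10 extra embolisms per 1,000 patients, with its bootstrap 95% interval. From the p values, I would roughly expect that interval to run from 1% to 30%. It is a small share, with about 90% of the association not accounted for by the ratio.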